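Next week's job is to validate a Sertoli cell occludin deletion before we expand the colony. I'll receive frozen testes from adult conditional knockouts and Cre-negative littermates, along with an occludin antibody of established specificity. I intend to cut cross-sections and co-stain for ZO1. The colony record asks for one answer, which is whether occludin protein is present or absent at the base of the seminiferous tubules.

I must stain knockout and control sections side by side and image them at identical settings. A blank occludin channel means something only when the control shows a clear basal signal. ZO1 will help me find the right region, and a section without primary antibody will define background.

Cross-sections would worry me if I were using overlap to claim intact junctions. In adult mice that lack claudin-11, these two proteins still coincide basally in sections, while the barrier leaks and ZO1 looks broken in tubules mounted whole. But the record asks only whether a protein is there. Sections show clear loss well, and that holds whether the surrounding network is continuous or in pieces.

So I'll cut fresh-frozen sections at 8 μm and air-dry them for 30 minutes. Fixation will be 30 minutes in 95% ethanol on ice, followed by 1 minute in acetone. After staining, I'll score coded images from each mouse and enter occludin as present or absent directly from those sections.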